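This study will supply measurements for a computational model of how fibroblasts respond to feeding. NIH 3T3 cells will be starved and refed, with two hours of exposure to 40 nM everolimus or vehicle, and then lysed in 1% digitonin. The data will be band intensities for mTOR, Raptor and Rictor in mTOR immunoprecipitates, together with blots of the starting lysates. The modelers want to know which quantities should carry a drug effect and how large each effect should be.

The combination of everolimus, refed 3T3 cells and digitonin lysis is one in which Rictor recovery falls along with Raptor recovery, although AKT S473 phosphorylation is spared. Rictor will therefore be analyzed as an outcome. Using it to scale the lanes would hand the modelers an underestimate for Raptor and a false zero for the effect on Rictor.

1. Each experiment will contain starved, refed vehicle and refed everolimus groups. Starvation will last 12 hours. Drug will be present during the last of those hours and the single hour of refeeding.

2. We will measure mTOR, Raptor and Rictor in both IPs and inputs. The same inputs will be probed for phospho-S6 and phospho-AKT S473.

3. IP quality will be judged from precipitated mTOR. Where mTOR and its partners fall proportionally, we will check capture and extraction. Low Rictor alone will not exclude a sample, since that rule would discard good IPs showing the expected response.

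4. Each partner will be divided by the precipitated mTOR in its own lane. The drug effect will be expressed as relative recovery = (partner/mTOR in refed drug) / (partner/mTOR in refed vehicle). We expect values below 1 for both partners.

5. We will also compare the treated ratios with the starved ratios. An hour of refeeding should itself raise Rictor recovery by roughly 30%. A treated value near the starved level will be described as a blocked rise, and one clearly beneath it as a fall below baseline.

6. The IP values will be labeled as recoverable association, since the complexes might either separate in cells or become harder to recover after lysis.

The model will receive separate drug effects for Raptor recovery and Rictor recovery. Its signaling terms will be fitted to the phospho-blots alone, with no reduction in AKT phosphorylation inferred from the loss of Rictor.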